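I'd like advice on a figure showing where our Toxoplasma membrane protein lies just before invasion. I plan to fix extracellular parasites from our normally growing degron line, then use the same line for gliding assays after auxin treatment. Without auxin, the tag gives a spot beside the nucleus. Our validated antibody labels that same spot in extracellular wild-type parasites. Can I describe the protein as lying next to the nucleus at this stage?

The usual approach is to read location straight from the degron line, which can mislead when nothing independent supports it. One putative Toxoplasma transporter's degron fusion gathers near the nucleus when it should mark forming daughters, despite normal growth.

Your antibody, however, puts the untagged protein in the same spot at the same stage. The signal therefore reflects its normal location, and this figure needs no extra small-epitope line. Describe the protein as lying beside the nucleus in extracellular parasites, and proceed with the gliding assays under your usual depletion controls.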